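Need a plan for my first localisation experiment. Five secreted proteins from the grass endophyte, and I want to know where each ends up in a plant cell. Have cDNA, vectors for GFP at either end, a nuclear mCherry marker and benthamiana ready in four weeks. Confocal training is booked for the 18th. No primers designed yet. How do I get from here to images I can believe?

I'd make two C-terminal GFP fusions per protein, one full length and one with the signal peptide replaced by an ATG. The first tests secretion, and the second shows where the protein goes if it enters the cell. Keep N-terminal GFP for confirming the mature forms, as it would mask a signal peptide.

Run SignalP and order primers this week, omitting stop codons for C-terminal fusions. Clone and sequence by week three, then transform Agrobacterium. Infiltrate at OD 0.2 to 0.3 per strain with your nuclear marker, and image at two to three days. Try to borrow a fluorescent leaf for training on the 18th.

Include free GFP, a secreted control and an uninfiltrated leaf. Scan channels sequentially, avoid saturation, and image at least ten cells per construct in each of three independent infiltrations, favouring moderate expressers.

Small fusions diffuse into nuclei, so compare any nuclear signal with free GFP, and run an anti-GFP blot to check for cleavage. GFP also fades in the acidic apoplast, so retest faint full length fusions with mCherry and plasmolyse with 0.8 M mannitol to separate apoplast from membrane. When you write up, remember that these images won't establish that the fungus delivers the proteins into grass cells.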